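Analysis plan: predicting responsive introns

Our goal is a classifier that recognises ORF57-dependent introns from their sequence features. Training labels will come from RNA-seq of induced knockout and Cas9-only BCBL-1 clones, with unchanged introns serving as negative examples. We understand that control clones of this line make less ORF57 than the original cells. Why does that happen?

The reason is not known. The drop is large, however, and the clones support lytic replication despite it. Some of our negatives might therefore be introns that need more ORF57, while others could be maintained by substitute factors, as K8 splicing probably is.

We will induce parental cells with both clones, blot ORF57 against parental dilutions and compare spliced fractions throughout. Negatives crucial to the model will also be tested by acute depletion in parental cells. Any intron that differs between parental and knockout cells, or responds to depletion, will be excluded from the negative set.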